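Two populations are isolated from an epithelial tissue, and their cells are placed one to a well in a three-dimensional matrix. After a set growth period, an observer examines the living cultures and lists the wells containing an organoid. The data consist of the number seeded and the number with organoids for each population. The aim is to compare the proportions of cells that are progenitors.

A well that looks empty can hold a small clone containing colony-forming cells. Productive wells therefore fall into two groups, seen and unseen, and a population with smaller clones has more in the second. Counting only the first can invent a frequency difference.

Call the visible fraction v. If a proportion a of visible wells is productive, they contribute v × a. If a proportion b of the remainder is productive, those contribute (1 − v) × b. Adding gives:

Frequency = v × a + (1 − v) × b.

An organoid count assumes that a is one and b is zero. Yet for mammary luminal cells the second term can roughly equal the first. Evidence beyond that system is thin, so measure both proportions in each population.

To do so, dissociate every well and replate it separately in a colony assay, keeping the whole harvest for small or unseen clones. If capacity is short, sample randomly from both groups. Any epithelial colony makes a well positive. Alongside frequency, give the median and spread of output per clone, calculated as colonies divided by fraction plated.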